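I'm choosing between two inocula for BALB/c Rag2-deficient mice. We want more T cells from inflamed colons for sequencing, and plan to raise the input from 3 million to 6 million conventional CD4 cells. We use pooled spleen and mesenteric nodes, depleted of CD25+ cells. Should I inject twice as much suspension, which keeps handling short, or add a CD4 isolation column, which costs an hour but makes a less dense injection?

Those options deliver the same T cells in different company. When you enlarge a population and keep its partners, you can cross a threshold for a joint activity that was previously too weak to matter, including one that opposes the effect you want.

Your suspension carries B cells and a few Foxp3+ cells that CD25 depletion cannot catch. On the C57BL/6 background, those partners enable about 6 million conventional CD4 cells to replenish regulatory T cells, whereas 3 million are too few. Doubling depleted splenocytes from 20 to 40 million can therefore turn lethal colitis into lasting health. I can't be sure of the same threshold with your strain and pooled tissues, but you risk having no inflamed colons to sequence.

Take the column. It removes the B cells that protection requires, and purified CD4 cells remain colitogenic at 6–10 million in C57BL/6 hosts. Check the product with CD4, CD25, Foxp3 and CD19 stains, and count out 6 million viable conventional cells per mouse. Try a small group next to your established inoculum first, with histology around day 28, to see whether you get both colitis and a better yield.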